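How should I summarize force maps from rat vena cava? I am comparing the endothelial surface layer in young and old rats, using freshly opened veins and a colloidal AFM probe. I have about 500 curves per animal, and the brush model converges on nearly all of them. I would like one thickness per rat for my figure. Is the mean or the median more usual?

Neither is safe until you know which curves landed on a coat. Excised endothelium has covered and bare patches. Bare cells often stiffen with depth, which the model interprets as a short brush on a stiff cell, so convergence proves little. If old rats simply have more bare area, even the median will suggest thinning.

Take each curve's fitted length L and its Hertz modulus near maximum load. Fit a two-component Gaussian mixture to their logarithms, keep the best of many random starts, and give each curve its most probable label. The long, soft group is covered. Throw away the lengths and grafting densities of the short, stiff group, but keep those curves in your count.

Your figure then needs two panels, showing each rat's covered fraction and its geometric mean L at covered sites.

Support comes from limited mouse work without confirmation by staining, and the mixture will split anything in two. Check that your labels form spatial patches and that covered sites have near-contact moduli around 0.1–0.5 kPa.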